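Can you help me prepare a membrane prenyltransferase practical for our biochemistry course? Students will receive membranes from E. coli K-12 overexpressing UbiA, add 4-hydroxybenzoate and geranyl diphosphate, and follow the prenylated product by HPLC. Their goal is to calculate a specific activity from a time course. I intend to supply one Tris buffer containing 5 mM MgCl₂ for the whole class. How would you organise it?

Your single buffer is suitable. A routine magnesium supplement can mislead with the related human enzyme UBIAD1 in insect-cell microsomes, where it suppresses the reaction with dilute geranylgeranyl diphosphate while stimulating those with shorter donors. That response varies between labs and preparations, so check it if you ever switch the class to UBIAD1. Your students will have bacterial UbiA, which needs magnesium to transfer the geranyl group. Leaving it out would only cost them signal.

Before the session, do the ordinary rehearsal to choose a membrane amount that gives an easily measured, linear increase in product. Have each pair prewarm the buffer, membranes and 4-hydroxybenzoate, then start the reaction with geranyl diphosphate. They should quench equal samples at zero and at four later times, spin out the precipitate, and inject the supernatants. Include a tube without donor as a blank.

Students can then convert peak areas to amounts with a calibration curve, fit the initial slope, and divide by the milligrams of membrane protein. Make up the class buffer with 5 mM MgCl₂ as planned.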